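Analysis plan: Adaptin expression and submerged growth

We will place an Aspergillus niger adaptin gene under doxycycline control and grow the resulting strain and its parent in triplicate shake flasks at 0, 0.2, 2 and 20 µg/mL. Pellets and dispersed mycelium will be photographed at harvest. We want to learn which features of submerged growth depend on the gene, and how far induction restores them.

Our primary outcomes will be pellet diameter, area, aspect ratio and solidity, together with the proportion of fungal area in pellets. Each will be summarised per flask and compared with the parent at the same concentration.

Morphology number will be reported alongside them, but will not decide whether rescue occurs. It can stay equally far below the parent's while pellets partly recover, as it does in flask cultures of an A. niger mutant with an inducible growth gene. There, the benefit of reduced elongation is cancelled by a loss of solidity.

A joint decrease in solidity and aspect ratio will trigger an exploratory image review. A blinded observer will assess about 20 accurately outlined pellets per strain and concentration. We will then remove the fringe digitally, using one core-sparing setting throughout, and recalculate solidity. A more parental fringe plus disappearance of the decrease will be classed as outgrowth. A poorer fringe or a remaining decrease will be classed as a defect.

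We will judge rescue on diameter, aspect ratio and pelleted proportion, and call it partial if they approach the parent's but a gap or an edge defect remains.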